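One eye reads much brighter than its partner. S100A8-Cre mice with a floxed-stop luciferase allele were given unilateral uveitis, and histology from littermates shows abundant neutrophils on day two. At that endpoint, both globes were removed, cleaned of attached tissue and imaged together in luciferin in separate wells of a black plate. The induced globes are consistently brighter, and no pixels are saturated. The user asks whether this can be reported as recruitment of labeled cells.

Report the difference as relative evidence of recruitment, and keep the line. Subtract the flux of a luciferin-only well from each globe, then compare induced and fellow globes with a paired analysis.

S100A8-Cre becomes unreliable when eyes are imaged in the living mouse, where glowing skin may conceal the ocular signal. That setting calls for LysM-Cre and a correction against the fellow eye and fur. These globes were isolated and cleaned before measurement, so no surrounding tissue contributed light. The ordinary comparison holds without a new driver or a fur reference.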